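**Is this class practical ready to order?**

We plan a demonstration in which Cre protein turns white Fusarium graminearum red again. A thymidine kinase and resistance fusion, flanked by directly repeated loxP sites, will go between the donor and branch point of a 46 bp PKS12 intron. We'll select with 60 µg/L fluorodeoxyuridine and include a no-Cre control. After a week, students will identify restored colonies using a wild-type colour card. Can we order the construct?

**Best answer**

I'd hold the order, because your standard for success is an untouched gene, and your product will have extra sequence wedged into a tiny functional element. Elements like that can falter even when their landmarks are all present, probably because the surrounding shape also counts.

In this case the loxP left by Cre could fold close to the splice signals. Whatever the mechanism, excisants at this position can be clearly paler than your card, so students would reject colonies in which the reaction worked.

Move the cassette to about 7 bp upstream of the start codon. It abolishes colour from either location, but the upstream scar can be close to harmless, whereas the short-intron scar can seriously reduce function. Keep all native bases, minimise cloning leftovers, and avoid introducing a start codon.

Reports from other labs are mixed, so rehearse it. Grow several PCR-confirmed excisants, the white parent and the wild type from equal inocula, note when and how deeply they colour, and choose the class's scoring day and colour card from those plates.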